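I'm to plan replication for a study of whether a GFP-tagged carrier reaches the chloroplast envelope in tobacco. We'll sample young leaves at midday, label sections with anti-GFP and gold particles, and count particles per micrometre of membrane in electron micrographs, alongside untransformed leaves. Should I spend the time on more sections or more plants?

This is a tag sought at a pigmented boundary, and native colour can corrupt a measurement, as when bacteria lighten a wood-derived broth and mask their own growth. With GFP fluorescence, chloroplasts can produce false green outlines, which take lifetime or spectral measurements to identify. Replicating those images would only replicate the error.

But that requires pigment and label to share an optical signal. I'm counting gold, seen because it scatters electrons, and autofluorescence can't put a particle on a micrograph.

I'll replicate as usual, favouring independent plants, with several sections from each. I'll count blind, average within plants, and compare envelope labelling with the untransformed leaves.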